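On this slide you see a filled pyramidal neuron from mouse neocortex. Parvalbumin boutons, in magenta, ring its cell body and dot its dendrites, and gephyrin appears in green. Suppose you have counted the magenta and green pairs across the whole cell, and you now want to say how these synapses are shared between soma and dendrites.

Your answer will lean toward the dendrites. Gephyrin reveals about nine in ten PV synapses there, yet only seven or eight in ten on the soma. So build your definition around the receptor: look for a presynaptic protein, such as synapsin, inside the PV bouton, directly opposite GABA-A α1 on the cell. Then ask what you still miss. Take synapses established another way, ideally by electron microscopy, and measure the overlooked fraction in each compartment. You need that check because these estimates are preliminary and α1's coverage is unknown.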